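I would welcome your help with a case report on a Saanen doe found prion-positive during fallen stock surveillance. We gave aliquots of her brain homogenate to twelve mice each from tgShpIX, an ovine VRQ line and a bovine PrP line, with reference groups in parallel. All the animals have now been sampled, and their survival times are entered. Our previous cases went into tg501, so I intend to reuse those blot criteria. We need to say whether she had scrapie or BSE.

Goat BSE tends to transmit less efficiently to VRQ mice than to either ARQ or bovine PrP mice, whereas its band size can vary between recipients. Please do not reuse the tg501 criteria. Although tgShpIX has identical PrP, BSE can give a 21K minority there even when tg501 shows only 19K.

1. Record 19K, 21K or mixed for each positive brain, against that line's references. Any 19K leaves BSE open, although scrapie can produce it too.
2. Omit negatives lost before day 100, and find each line's proportion positive.
3. Multiply by the weight for mean survival among positives: 1.00 (under 200 days), 0.83 (200–299), 0.67 (300–399), 0.50 (400–499), 0.33 (500–599) or 0.17 (600 or more).
4. Treat the doe's isolate as BSE-like if VRQ has the lowest product of the three.
5. Look for corroboration in bovine PrP brains, where BSE is predominantly diglycosylated and scrapie-derived 19K much less so.

Exclude BSE only when profile and blots both favour scrapie. Disagreement or weak transmission throughout is inconclusive. The rule has had little validation, so confirm that your BSE reference shows the VRQ dip.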